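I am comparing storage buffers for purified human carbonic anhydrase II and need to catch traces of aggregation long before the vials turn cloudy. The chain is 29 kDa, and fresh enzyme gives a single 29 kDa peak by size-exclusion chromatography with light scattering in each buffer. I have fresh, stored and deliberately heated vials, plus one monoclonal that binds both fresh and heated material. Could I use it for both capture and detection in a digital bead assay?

Yes, that is a sensible design here. A sandwich built from one monoclonal responds to anything carrying two or more accessible copies of its epitope. That causes trouble when the healthy protein already forms dimers or tetramers, as p53 does, and you then want to try a detector specific for the unfolded state. Your measured mass matches a single chain in every buffer. Once an intact molecule is captured, its only epitope is occupied, so you have no reason to find another antibody.

Coat the beads with your clone and biotinylate a second portion for detection. Run buffer blanks, fresh enzyme as the negative control and heated enzyme as the positive control. Adjust detector and enzyme-conjugate concentrations for signal-to-blank ratio and dynamic range.

Then compare stored vials at equal total protein in a common diluent. Include a dilution series, because excess monomer can compete for capture sites. Report relative aggregate signal, since heated preparations vary too much in size and structure to make good absolute standards.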